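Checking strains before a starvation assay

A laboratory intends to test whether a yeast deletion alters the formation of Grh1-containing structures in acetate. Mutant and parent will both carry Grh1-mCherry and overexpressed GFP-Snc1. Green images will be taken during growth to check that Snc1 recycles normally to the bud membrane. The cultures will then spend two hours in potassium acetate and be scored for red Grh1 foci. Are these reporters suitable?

Snc1 becomes misleading when a weakly expressed GFP fusion is used to find compartments in acetate-starved cells. It turns diffuse there, while GFP-Snc2 still marks enlarged puncta. In this design, however, Snc1 is read only before starvation, in an established recycling assay where the overexpressed fusion labels buds brightly. The starvation result comes entirely from Grh1-mCherry, so any later loss of green foci cannot alter either measurement. The laboratory should keep both reporters, check bud labeling during growth, and compare the fraction of starved cells with Grh1 foci as planned.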